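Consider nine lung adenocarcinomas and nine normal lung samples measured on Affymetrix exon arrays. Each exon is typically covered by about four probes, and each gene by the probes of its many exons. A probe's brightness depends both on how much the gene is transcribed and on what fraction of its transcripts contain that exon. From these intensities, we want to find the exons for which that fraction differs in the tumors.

An exon's abundance is its gene's abundance multiplied by its inclusion fraction. Let x be the true log2 expression change and s the log2 inclusion change. A summary reports each with some gain, so approximately ΔE = a(x + s) and ΔG = bx, provided one exon contributes little to the gene estimate. The splicing index is then

SI = ΔE − ΔG = as + (a − b)x.

Expression disappears only when a = b. With PLIER for exons and IterPLIER for genes, b tends to exceed a. Setting s = 0 then gives negative SI, or apparent skipping, for up-regulated genes, and positive SI, or apparent inclusion, for down-regulated genes. This term is systematic, so neither replication nor a tighter significance threshold removes it.

We therefore need matching gains, which RMA at both levels approximately provides. Summarize exons and genes with RMA, subtract the log2 gene value from each detected exon's value in every sample, and test between groups.

The equation also supplies the check. Unequal gains tilt a plot of SI against ΔG, so confirm that their correlation is near zero. Individual events still require RT-PCR confirmation.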